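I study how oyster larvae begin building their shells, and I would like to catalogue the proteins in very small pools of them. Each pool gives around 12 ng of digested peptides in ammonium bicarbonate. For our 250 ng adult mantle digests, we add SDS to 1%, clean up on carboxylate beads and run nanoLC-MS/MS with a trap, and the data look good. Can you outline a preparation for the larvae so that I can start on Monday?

Copying the adult recipe would make the larval proteome look falsely simple. SDS tolerance drops with peptide input, so expect 1% to erase around three quarters of your identifications. Replace it with polyethylene glycol (PEG), which counters the losses of additive-free clean-up. Dissolve equal amounts of PEG 200, 400, 600, 3000, 4000 and 8000 in water to 2% overall. Put 0.75 µL into 14.25 µL of digest before your usual bead steps. Support comes only from plant material, so check 0, 0.01 and 0.1% in triplicate against unprocessed clean mantle digest, all at 12 ng.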